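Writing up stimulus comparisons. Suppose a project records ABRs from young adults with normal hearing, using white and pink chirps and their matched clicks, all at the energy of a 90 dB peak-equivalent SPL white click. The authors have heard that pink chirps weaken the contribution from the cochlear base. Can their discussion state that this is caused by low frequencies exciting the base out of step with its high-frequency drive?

1. Report the effect without qualification. At this level, a pink chirp reduces higher bands relative to a pink click, by as much as a third at the base, whereas a white chirp leaves them about the same as a white click does. Each adds roughly 40% below 0.5 kHz, so pink yields less benefit overall, wave V included.
2. Call the mistimed drive the probable cause. It is the leading account, but early low frequencies might instead adapt or suppress the base, which would also lower its response.
3. Support the loss with recorded clicks and chirps of identical spectrum and energy. Shifting click responses in time cannot expose it. Subtracting responses in spectrally matched noise highpassed at 2 kHz from those in quiet isolates the basal part, which locates the loss without identifying its cause.
4. Keep the recommendation firm, because it rests on the amplitudes. Write: "The basal reduction most likely reflects staggered low- and high-frequency excitation, although adaptation or suppression may contribute. Near this level, we recommend white chirps."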